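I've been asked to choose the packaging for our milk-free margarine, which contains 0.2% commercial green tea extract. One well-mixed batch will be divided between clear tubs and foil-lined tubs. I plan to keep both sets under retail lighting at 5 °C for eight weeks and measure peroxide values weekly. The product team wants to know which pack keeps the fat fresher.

The extract makes me think of acidity. At this dose, a commercial green tea extract brings milk-free margarine's water from near pH 8 down to just above 4, so comparing recipes with and without it changes two things at once.

Here, though, every tub is filled from one batch. Whatever acid the extract brings, and wherever that acid originates, both sets start with the same amount. Only the packaging differs, so the ordinary comparison answers the question. I'll run the trial as planned and recommend the tub in which peroxides rise more slowly.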